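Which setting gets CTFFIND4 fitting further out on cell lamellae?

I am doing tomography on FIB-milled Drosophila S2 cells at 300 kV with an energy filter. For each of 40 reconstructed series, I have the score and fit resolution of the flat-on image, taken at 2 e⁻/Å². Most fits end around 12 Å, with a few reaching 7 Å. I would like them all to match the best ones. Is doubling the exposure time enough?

Probably not. Within about 1–9 e⁻/Å², dose buys a higher score on flat-on images with little change in where the fit ends. Your best fits probably come from your thinnest areas. Measure local thickness in each reconstruction, plot fit resolution against it, and see which thickness corresponds to 7 Å. Mill to that value next time, or choose areas that thin. This rests on a correlation, so verify that the thinner batch really fits further, judging by the resolution column. Only compare exposures at matching thickness.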